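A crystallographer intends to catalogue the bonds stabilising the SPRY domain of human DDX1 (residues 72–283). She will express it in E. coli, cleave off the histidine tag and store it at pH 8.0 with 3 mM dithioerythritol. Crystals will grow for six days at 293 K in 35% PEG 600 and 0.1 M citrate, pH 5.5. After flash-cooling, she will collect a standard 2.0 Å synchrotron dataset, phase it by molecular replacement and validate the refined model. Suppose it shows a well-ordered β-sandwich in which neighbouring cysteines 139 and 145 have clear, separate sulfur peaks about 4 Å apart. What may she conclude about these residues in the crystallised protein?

Let's start with the geometry. A disulfide holds its sulfurs about 2.05 Å apart, whereas 4 Å is roughly a nonbonded contact. At 2.0 Å resolution, with clear peaks in a well-ordered region, we can readily tell these apart.

We should then ask whether the X-rays broke a bond that was present in the crystal, since disulfides are among the first sites damaged, even at cryogenic temperature. To mislead us, cleavage would have to be nearly complete early in collection, with both sulfurs settling into well-defined separate positions. An ordinary dataset from a frozen crystal more usually gives a lengthened or weakened bond, smeared density or mixed conformations. Two clean peaks 4 Å apart fit that poorly. Maps from the earliest images could check it if the dose proved unusually high.

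The sample's history also favours thiols. We have a domain from a nuclear and cytoplasmic protein, made in the reducing cytoplasm of E. coli and stored with dithioerythritol. That reductant may partly oxidise over six days, but pH 5.5 slows thiol oxidation considerably. These conditions could have kept an oxidisable pair reduced, which limits extrapolation to other environments without affecting what we can say about this crystal.

She may therefore conclude that cysteines 139 and 145 are reduced and not disulfide-bonded in the crystallised protein. She should model them as free cysteines and leave a disulfide out of her catalogue, since the fold is well ordered without one. Whether they can bond under oxidising conditions is a separate question.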